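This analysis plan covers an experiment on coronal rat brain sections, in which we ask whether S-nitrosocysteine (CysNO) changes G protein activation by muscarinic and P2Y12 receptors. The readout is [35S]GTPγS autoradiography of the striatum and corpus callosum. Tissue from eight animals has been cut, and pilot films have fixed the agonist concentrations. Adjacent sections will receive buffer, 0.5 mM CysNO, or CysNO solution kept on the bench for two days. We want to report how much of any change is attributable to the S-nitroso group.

The two-day-old solution will be analyzed as a separate treatment, and untreated sections will be the reference. CysNO aged in light and air can nearly abolish receptor-stimulated binding, whereas fresh CysNO enhances muscarinic responses and reduces P2Y12 responses. Using the old solution as the baseline could therefore inflate the first effect and make the second look like stimulation.

1. Fresh donor will be made just before use from equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in darkness, it will be neutralized with 1.5 volumes of 100 mM NaOH and quantified near 335 nm.
2. Treatment will last one hour during GDP loading, shielded from light, with 1 mM EDTA and no dithiothreitol (DTT).
3. Every treatment will have its own basal sections, since fresh donor can raise basal binding. For each animal and region, percent of control will be 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
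4. Parallel sections will receive 1 mM DTT during labeling, which should remove fresh-donor effects.
5. Fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP will be tested alongside CysNO. A reversible effect confined to the S-nitrosothiols will count as support for S-nitrosylation, with S-thiolation remaining possible.
6. Aged solution will be compared with untreated and pH-matched vehicle sections at both receptors and at adenosine A1, which fresh donor barely affects. Loss of all three responses will be reported as probable nonspecific interference and will disqualify the solution as a control.

Only demonstrated inactivity in step 6 will justify calling the aged solution a negative control. Lost absorbance will not, because it says nothing about the decomposition products. Evidence for their interference is qualitative and limited to one donor and aging condition, so our own comparison will decide.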